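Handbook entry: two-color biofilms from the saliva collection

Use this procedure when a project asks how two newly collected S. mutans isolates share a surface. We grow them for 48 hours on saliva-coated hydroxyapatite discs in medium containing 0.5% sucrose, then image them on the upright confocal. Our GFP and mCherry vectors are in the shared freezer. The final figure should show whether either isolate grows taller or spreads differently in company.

The customary shortcut is to tag one isolate green and the other red, then confirm growth and biomass. This misses structural changes, such as an mCherry construct clumping one isolate but not its neighbor. That effect rests on little evidence, so we check each case directly.

1. Put each vector into each isolate, because a result in one background does not carry over.
2. Grow the four strains and both parents on separate discs in at least three independent runs, to establish normal variation.
3. Image at least five sites per disc with a common, spectrally separate counterstain, so that parents are measured the same way. Include fluorescent dextran to reveal glucan.
4. Retire strains whose form, coverage, aggregate size or thickness consistently differs from the parent beyond replicate variation. This is the decisive step, and GFP gets no exemption.
5. Pair passing strains, or change the vector if no pair remains. When all pass, run both assignments to confirm that position follows isolate.
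6. Compare height and volume per area in 1:1 mixtures with the same strains alone, and record overlap. Keep total inoculum constant so that seeding density cannot explain differences.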